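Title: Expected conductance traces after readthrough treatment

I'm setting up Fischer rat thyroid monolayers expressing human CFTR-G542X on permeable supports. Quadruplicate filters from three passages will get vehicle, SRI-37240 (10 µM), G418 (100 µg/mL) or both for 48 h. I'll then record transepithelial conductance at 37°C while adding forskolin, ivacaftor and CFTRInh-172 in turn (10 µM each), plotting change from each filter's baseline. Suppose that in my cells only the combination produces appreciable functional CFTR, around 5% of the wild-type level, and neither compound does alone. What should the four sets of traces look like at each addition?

Transepithelial conductance sums every ion pathway through and between the cells, so a treatment could raise it through leak or native channels. Here, though, a steady leak disappears on baseline subtraction. To mimic rescue, another pathway would have to open with forskolin, increase with ivacaftor and close with CFTRInh-172. Fischer rat thyroid cells form tight monolayers with negligible native cAMP-activated chloride conductance, so that sequence can be read as CFTR.

Vehicle, SRI-37240 alone and G418 alone should therefore stay essentially flat through all three additions, since there is almost no channel to activate, potentiate or block.

Only the combination should respond clearly. Forskolin should raise conductance over several minutes to a modest plateau as the full-length CFTR is phosphorylated. Ivacaftor should add a further step by increasing channel opening. CFTRInh-172 should then bring the trace back to about baseline, alongside the other three. The rise and the matching inhibitor-sensitive fall should be roughly a twentieth of a comparable wild-type response.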